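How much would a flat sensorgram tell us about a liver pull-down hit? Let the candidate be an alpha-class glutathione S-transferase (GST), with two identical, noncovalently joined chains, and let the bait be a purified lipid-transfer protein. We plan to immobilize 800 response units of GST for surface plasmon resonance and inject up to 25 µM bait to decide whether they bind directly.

The immobilized signal is proportional to protein mass. If an assembly of n equal subunits is tethered through one and loses the rest, then R(after) = R(before)/n. Our 800 units should become 400. Tethering both chains would prevent that loss, so try sparse, light amine coupling.

This matters because a commercial GST binds truncated prostacyclin synthase only after a brief pH pulse halves its chip signal. Exposure of a site between subunits is the favored explanation, though unproven. Should our pair share that behavior, testing dimers alone would miss it.

After a negative run, therefore, pulse the GST and a neighboring unrelated dimer, then restore buffer. One unvalidated option is 10 mM glycine, pH 3, for 30–60 seconds. Adjust the coupling or pulse until both signals halve, then inject 0.1–1 µM bait, or more if needed.

Mass says nothing about folding, so also inject an unrelated protein at equal concentrations. Require concentration-dependent binding without comparable gains in either control. Accept the interaction when an independently made, folded monomer also binds specifically.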